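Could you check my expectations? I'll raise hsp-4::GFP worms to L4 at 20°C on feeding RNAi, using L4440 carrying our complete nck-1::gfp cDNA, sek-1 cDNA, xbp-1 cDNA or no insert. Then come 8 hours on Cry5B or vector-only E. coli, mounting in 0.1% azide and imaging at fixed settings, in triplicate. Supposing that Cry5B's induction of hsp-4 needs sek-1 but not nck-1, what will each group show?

Expect strong induction only in the no-insert worms on Cry5B. The sek-1 and xbp-1 groups should show little or none, but your nck-1 group will be dim too, even though nck-1 isn't needed. On vector-only E. coli, everything should be at or below baseline.

Could either knockdown disable the reporter itself? Losing sek-1 shouldn't, but your nck-1 insert includes gfp. L4440 transcribes the whole insert into double-stranded RNA, so you'd silence hsp-4::GFP directly and mimic a blocked response. Those worms would stay dim with tunicamycin too, while endogenous hsp-4 mRNA would still rise. Reclone nck-1 without gfp, and that group should induce like the no-insert control.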